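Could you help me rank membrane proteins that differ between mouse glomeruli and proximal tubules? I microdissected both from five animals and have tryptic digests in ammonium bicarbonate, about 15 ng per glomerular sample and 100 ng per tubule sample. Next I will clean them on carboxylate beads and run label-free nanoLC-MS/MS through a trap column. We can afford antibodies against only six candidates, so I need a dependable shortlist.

Your shortlist depends first on recovery. Bead clean-up (SP2) loses peptides at these inputs, probably by adsorption, and poorer recovery of hydrophobic peptides from the smaller samples could masquerade as tubule enrichment.

Give every sample the same polyethylene glycol (PEG) carrier. Make a 2% aqueous stock from equal parts PEG 200, 400, 600, 3000, 4000 and 8000, and add 0.75 µL to 14.25 µL of digest. Do not substitute SDS. Although 5% is manageable at 250 ng, near 10 ng even 1% costs roughly three quarters of identifications.

Bind with 6 µL of beads (50 µg/µL) and 399 µL of acetonitrile for 5 minutes, then magnetize. Wash twice with 500 µL of acetonitrile and elute twice with 54 µL of 2% acetonitrile. Centrifuge, concentrate and acidify, including 0.001% PEG 20,000.

The evidence is limited to plant digests, so first compare 0, 0.01 and 0.1% PEG against unprocessed clean kidney digest in triplicate. Adopt the lowest fully effective level.

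Then rank normalized, within-animal differences, favouring proteins whose early- and late-eluting peptides agree.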